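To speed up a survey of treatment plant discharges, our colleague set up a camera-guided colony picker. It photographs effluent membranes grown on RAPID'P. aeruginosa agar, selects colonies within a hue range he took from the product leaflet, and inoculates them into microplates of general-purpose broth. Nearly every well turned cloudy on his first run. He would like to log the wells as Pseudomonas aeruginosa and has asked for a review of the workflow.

Widen the hue range to accept brown and mixed shades alongside blue and green, and streak every pick directly on RAPID'P. aeruginosa agar before it reaches broth. A camera using the leaflet's colours makes the same mistake as a person would. It skips the brown-tinged majority of effluent P. aeruginosa and collects mainly other bacteria. Cloudy broth shows only that something was alive.

Feed the instrument membranes carrying 10–80 colonies, and place no more than eight streaks on each new plate. Give both membranes and streaks 21 ± 3 hours at 41.5 °C. Advance only streaks that grow with an accepted colour. About three quarters should pass, including almost every true isolate, because the organisms that grow on a membrane yet fail on the agar itself are overwhelmingly non-targets. Confirm anything banked by MALDI-TOF.

Support for these proportions is limited, and the camera settings need their own check. Have it pick everything from several membranes onto both selective and non-selective agar, then identify the lot. Restreaking should sharply reduce the share of wrong picks while barely reducing the number of correct ones.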